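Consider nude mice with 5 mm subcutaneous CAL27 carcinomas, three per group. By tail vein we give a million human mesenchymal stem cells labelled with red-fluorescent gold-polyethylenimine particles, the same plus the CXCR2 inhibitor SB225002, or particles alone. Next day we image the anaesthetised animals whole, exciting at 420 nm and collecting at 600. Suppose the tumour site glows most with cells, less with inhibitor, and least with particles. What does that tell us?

The particles absorb blue light and emit red, so cells loaded with them carry that signal wherever they settle. Light at 420 nm penetrates tissue poorly, which means we mainly see the skin and the outer part of the tumour just beneath it. Skin also fluoresces under blue light, and we might wonder whether we are mistaking its glow for cells. To produce this ranking, though, autofluorescence would have to differ systematically with treatment. All three groups have the same kind of skin over tumours of the same size, imaged the same way, and we have little reason to expect the injections to change that background overnight. The particles-only group already includes it, along with any free particles that reach the tumour.

We can therefore read the extra glow as evidence that the stem cells carry their label to the tumour site more effectively than the particles get there alone. The drop with SB225002 suggests that CXCR2 signalling contributes to this homing. With three mice per group, we treat the size of the effect as approximate.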